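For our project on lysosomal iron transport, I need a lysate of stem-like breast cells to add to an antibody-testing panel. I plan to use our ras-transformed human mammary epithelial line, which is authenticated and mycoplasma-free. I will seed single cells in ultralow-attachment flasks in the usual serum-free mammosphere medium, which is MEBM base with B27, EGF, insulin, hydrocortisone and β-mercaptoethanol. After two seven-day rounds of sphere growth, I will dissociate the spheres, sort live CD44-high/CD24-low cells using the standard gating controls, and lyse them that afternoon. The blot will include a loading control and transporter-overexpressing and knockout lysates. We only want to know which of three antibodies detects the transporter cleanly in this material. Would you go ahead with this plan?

The purpose of this lysate is to show which antibody recognises the transporter cleanly in stem-like breast cells. Mammosphere culture and CD44/CD24 sorting were developed with human mammary epithelial and breast cancer cells, so a ras-transformed human mammary line is well within their normal use. Identity and mycoplasma status are already settled.

One possible difficulty is that the medium alters iron handling. B27 is known to contain transferrin and antioxidants, and β-mercaptoethanol promotes cystine uptake, so these conditions could distort a measurement of iron-dependent oxidative death or shift transporter abundance. However, no such measurement or comparison between populations is planned. Altered abundance would matter only if the protein became undetectable, and the overexpressing lysate would then distinguish a scarce target from an antibody that does not work.

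Dissociation could also trim surface proteins. A lysosomal transporter is largely sheltered from enzymes outside intact cells, the live gate excludes damaged cells, and serious loss of CD44 staining would be evident at the sorter. Drift away from the sorted state generally takes days, which makes it an unconvincing concern for cells lysed that afternoon.

Spheres in flasks can arise through aggregation, and the marker profile does not prove stem cell function. Those limits would affect claims about clonality or self-renewal, but neither is being claimed. Yield is unlikely to be prohibitive either, since a transformed line grown in flasks need supply only a few lanes.

The remaining question is whether a convincing band could be the wrong protein. The knockout and overexpressing lysates address that directly, including when glycosylation makes the transporter run away from its predicted size. The loading control accounts for an underloaded lane, and the sorted sample itself displays any extra bands peculiar to this material.

None of these objections undermines the stated aim, and confidence in the design is high. The work should go ahead as written, with the preferred antibody being the one that gives the cleanest signal in the sorted cells at a band strengthened by overexpression and absent from the knockout.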